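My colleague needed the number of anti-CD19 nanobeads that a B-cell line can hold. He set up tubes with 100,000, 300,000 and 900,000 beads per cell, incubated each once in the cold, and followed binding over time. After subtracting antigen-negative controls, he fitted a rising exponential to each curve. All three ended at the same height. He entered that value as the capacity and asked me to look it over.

I agreed with his entry. A single incubation misleads when the usable beads, possibly a small minority, run out before the surface fills. The plateau then climbs with dose, and finding capacity calls for repeated incubations with fresh beads. His plateau stayed put across a ninefold range of doses. Nine times as many good binders would have raised it had they been scarce, so the limit lies with the cells. He can report the shared fitted value, with its uncertainty and labelling conditions, without adding further rounds.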